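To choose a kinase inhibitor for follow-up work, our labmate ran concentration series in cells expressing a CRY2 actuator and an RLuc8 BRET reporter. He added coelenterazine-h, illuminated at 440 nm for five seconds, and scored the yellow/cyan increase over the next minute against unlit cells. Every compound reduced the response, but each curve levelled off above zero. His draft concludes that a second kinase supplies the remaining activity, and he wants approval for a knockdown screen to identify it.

The screen should wait until the curves have been repeated with a different stimulus. Light near 440 nm can itself depress RLuc8/coelenterazine-h output and push up the ratio. Recovery takes up to about two minutes, so his entire scoring window is vulnerable. A kinase inhibitor would not remove this contribution, and unlit cells never experience it.

The ratio is scaled by (1 − y)/(1 − c), where y and c are the fractions of yellow and cyan lost. A hypothetical 5% cyan loss alone would leave about a 5% rise even with the kinase fully blocked.

He should activate CRY2 with 100 ms at 490 nm, filtered to exclude light near 440 nm. Starting around 55 µW/cm², he should select the lowest dose giving dependable membrane recruitment of a red-tagged actuator. Since the artifact's size depends on the setup, he should also apply both the old and new stimuli to substrate-loaded cells expressing only the reporter. If the new pulse leaves those cells flat and the inhibitor-resistant response persists, a second kinase becomes worth investigating.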